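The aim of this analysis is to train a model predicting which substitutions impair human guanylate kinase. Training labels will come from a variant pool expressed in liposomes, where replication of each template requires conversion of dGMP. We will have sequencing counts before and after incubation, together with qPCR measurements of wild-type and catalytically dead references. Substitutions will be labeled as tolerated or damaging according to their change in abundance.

Labels require membrane validation first, because escaping nucleotides, although charged, can make damaging variants appear tolerated even in singly occupied liposomes. We will start with 30 mol% cholesterol to improve retention. Separately encapsulated references will be incubated alone and mixed 1:1 after any thawing, with external DNase. Greater dead-reference amplification in the mixture will indicate cross-feeding. Since this cholesterol level is provisional, replicates will include cholesterol-free membranes. Training data will use the formulation with the highest mixed wild-type-to-dead amplification ratio and sufficient recovery, and residual cross-feeding will be reported.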